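How can a properly calibrated assay read low? I've been reading about hydroxyethyl starch, a plasma substitute whose usual assay sees only unmodified glucose units. In the circulation, modified units become proportionally commoner, probably because lightly modified material clears first, so starch that is still there goes uncounted. Any test tied to one form can confuse change with disappearance.

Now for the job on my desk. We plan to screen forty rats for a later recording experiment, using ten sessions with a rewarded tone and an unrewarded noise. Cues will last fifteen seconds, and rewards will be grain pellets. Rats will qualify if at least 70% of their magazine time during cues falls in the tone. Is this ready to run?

Here too, one expression stands for the whole, so the others will vanish from the count. Learning corresponds to total starch, waiting to the visible units, and quick arrivals or repeated pokes to the invisible ones. We'd discard good learners and select for rats that linger. Expressing time as a proportion won't recover them.

So, not yet. Rats given identical training reveal discrimination in different measures, and can switch as training proceeds. The chemists have an assay for all units, whereas I must combine partial views. I'll report time, entries and reversed latency (fifteen seconds minus first-entry latency), scoring inactive trials as zero. For each rat separately, I'll z-score these over all trials and extract the first principal component without cue labels, signed toward approach. I'll inspect its cue difference alongside the raw curves, and reject a rat as a nonlearner only when every measure agrees.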